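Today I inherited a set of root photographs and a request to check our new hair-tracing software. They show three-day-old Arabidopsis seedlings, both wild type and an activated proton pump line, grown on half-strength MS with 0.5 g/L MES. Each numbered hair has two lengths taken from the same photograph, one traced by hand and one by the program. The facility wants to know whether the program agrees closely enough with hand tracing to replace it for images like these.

These pairs of numbers come from measuring one fixed image twice. Whatever the medium did to a hair had already happened when the photograph was taken, and it enters both readings equally.

The pump line does remind me that such roots can acidify standard plates enough to shorten their hairs. If I were asking how the pump affects elongation, I would need 10 mM MES plates as well, since the genotype order can switch with buffering. Here each hair is compared with itself. Agar pH cannot differ between its two readings, so I can do an ordinary agreement analysis on the existing files.

1. I will agree an acceptable error with the facility before looking at the differences.
2. I will confirm that both methods use the same pixel calibration and the same definition of the hair base.
3. For every hair, I will calculate program length minus manual length and plot it against the average of the two.
4. I will take the mean difference as the bias. If the scatter is even and roughly normal, the 95% limits of agreement are that mean plus or minus 1.96 standard deviations of the differences. If scatter grows with length, I will use log ratios.
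5. I will obtain confidence intervals by resampling whole seedlings, because hairs on one root share focus and lighting.
6. I will inspect the worst disagreements and check short, long, curved and overlapping hairs in both genotypes. I will also look for hairs that the program missed entirely.

If the limits fall inside the agreed tolerance and the program is not selectively missing hairs, I will recommend it for this imaging setup and length range. There is no need to grow anything again.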